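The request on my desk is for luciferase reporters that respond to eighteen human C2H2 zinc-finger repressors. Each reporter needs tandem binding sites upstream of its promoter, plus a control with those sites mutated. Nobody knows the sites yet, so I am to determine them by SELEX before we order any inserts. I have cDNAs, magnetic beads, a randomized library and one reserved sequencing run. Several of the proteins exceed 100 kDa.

Working backward, each reporter requires a trustworthy motif, and my best lever on that is making the protein in wheat germ extract. It should put about nine reporters within reach. Human lysate would probably support about three, even though the reporters will end up in human cells, and an E. coli translation mix about two. These are rough forecasts. I could test them by counting reproducible motifs from matched constructs, known binders included, in a single batch. When two sources both work, their sequence preferences generally agree, so a plant extract should not mislead the design.

The cDNAs go into an SP6 wheat germ vector behind eGFP, and the largest also get a fingers-only construct. Each selection needs 5 µL of high-yield coupled transcription-translation reaction for every cycle, along with 1 µL of protein G magnetic bead slurry carrying anti-GFP antibody.

At the bench, beads and plates get 15 minutes in BSA and a wash. Protein capture takes an hour at room temperature, after which I rinse out the extract and template DNA. The library then binds for another hour in a gentle pH 7 buffer containing zinc and about 140 mM KCl, followed by thorough washing. Every amplification ends with one additional cycle using fresh primers and nucleotides, then mung bean nuclease to remove single strands.

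I must resist picking winners by brightness or band quality. Those readings catch an empty reaction, but well-expressed protein frequently enriches nothing, so the sequencing decides.

Before ordering inserts, I will verify each motif independently, for example by gel shift, or repeat the selection if that is impractical. Disagreement with a recognition-code prediction will not disqualify it. If separate groups of fingers give separate motifs, each earns a reporter. Proteins that fail, or seem to need mammalian modifications, can then be tried in HEK293 lysate, although some may have no specific site to find.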